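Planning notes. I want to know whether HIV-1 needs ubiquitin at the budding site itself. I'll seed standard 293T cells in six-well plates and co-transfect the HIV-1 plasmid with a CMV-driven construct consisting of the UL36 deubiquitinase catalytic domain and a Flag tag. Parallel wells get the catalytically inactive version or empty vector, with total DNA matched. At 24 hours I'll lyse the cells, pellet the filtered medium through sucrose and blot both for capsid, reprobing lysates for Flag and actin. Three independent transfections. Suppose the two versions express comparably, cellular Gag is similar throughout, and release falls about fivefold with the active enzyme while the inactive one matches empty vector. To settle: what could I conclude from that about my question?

Your question is about location, so consider where each component acts. The construct contains only the UL36 catalytic domain and Flag, and neither directs it to Gag or the budding site. Driven by CMV in 293T cells, it will be abundant and able to remove ubiquitin from proteins across the cell. That can alter endosomal sorting, protein turnover and the availability of ESCRT machinery. Since HIV-1 borrows that machinery, such disruption could plausibly account for the whole fivefold drop. The inactive version cannot control for this, because it loses both local and distant activity. Similar Gag and actin argue against gross toxicity, but say little about trafficking.

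The other materials are less worrying. Transfection reagent stresses cells, the CMV promoter competes for expression machinery, and the tagged protein might bind something unintended, but the inactive construct shares these features and matches empty vector. Filters and tubes adsorb some virions, and the sucrose spin leaves some behind, but recovery would have to differ fivefold specifically in the active samples, which is unlikely.

You could conclude that UL36 catalytic activity reduces particle release without reducing cellular Gag, consistent with a need for ubiquitin conjugates somewhere in the cell. You could not conclude that they are needed at the budding site, because local and cell-wide effects predict the same blots.

To test location, fuse the domain to Gag or a recruited partner such as TSG101, and compare it with its inactive counterpart and the free enzyme at matched expression. Use a dose at which the free enzyme leaves release intact, and blot for total ubiquitin conjugates to check for general depletion. Include an active fusion that cannot be recruited, such as TSG101 defective in PTAP binding. Inhibition that requires both catalysis and recruitment would support a local requirement.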